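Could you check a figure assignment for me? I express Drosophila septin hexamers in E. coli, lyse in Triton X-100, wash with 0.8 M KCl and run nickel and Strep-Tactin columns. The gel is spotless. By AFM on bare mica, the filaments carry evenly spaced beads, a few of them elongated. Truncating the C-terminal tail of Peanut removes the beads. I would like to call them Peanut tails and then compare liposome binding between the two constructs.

Assay both preparations for lipid before naming the beads. Septins can apparently hold E. coli lipid through detergent lysis and two columns. Salt does not break hydrophobic contacts, and a protein gel would not reveal the lipid. Anything riding on the tails would have their spacing and leave with them, so your truncation fits either explanation.

Work in this order, validating the chemistry and cleanup for your complex.

1. Scan both constructs repeatedly without added lipid. Watch for beads that merge or flatten into patches 4–5 nm thick. Compare bead volume with about 1.2 nm³ per kDa of tail, allowing for tip broadening.
2. Extract each batch and a buffer blank with chloroform and methanol. Look for phosphatidylethanolamine, phosphatidylglycerol and cardiolipin by mass spectrometry or thin-layer chromatography. Check for Triton too, since detergent could also cluster. This step matters most.
3. Measure phosphorus in the washed organic phase, because bound nucleotide would inflate a total phosphate reading. Establish recovery with a lipid spike and the detection limit with standards. Calculate r as moles of phospholipid per mole of hexamer.
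4. If you find lipid, wash the resin-bound protein with CHAPS before any tag cleavage. Remove the CHAPS, measure r again and confirm that the hexamers are intact.
5. Image the washed protein, then add lipid back. Beads that disappear and return strongly support lipid.
6. Compare liposome binding only when r is low and similar in both constructs, ideally below the number of binding sites. Check whether washing changes the apparent affinity. Occupied sites might make the truncation look milder than it is, although that is untested.

The case for septin carryover rests on imaging and deletions alone. If your beads fuse but you have no chemistry yet, write "putative co-purified lipid clusters." If sensitive assays find nothing and the beads have a fixed, tail-sized volume, your protein assignment is the better one.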